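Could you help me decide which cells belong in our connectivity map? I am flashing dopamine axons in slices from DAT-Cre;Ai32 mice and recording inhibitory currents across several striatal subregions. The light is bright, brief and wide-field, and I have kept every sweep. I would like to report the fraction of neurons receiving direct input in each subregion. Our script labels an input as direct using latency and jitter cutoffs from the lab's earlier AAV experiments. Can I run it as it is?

Recalibrate the latency cutoff first, or you may discard direct inputs. Ai32 can delay currents, probably through lower ChR2 expression. Do not automatically loosen the jitter cutoff too, since that could admit indirect inputs. A repeatable delay c leaves the spread of latency L unchanged: SD(L + c) = SD(L).

1. Record an established monosynaptic connection using Ai32, with your mapping light, temperature and blockers.
2. Measure flash-to-current onset in single sweeps, and calculate each cell's mean and standard deviation. Check for drift across sweeps.
3. Set the latency cutoff from that reference. Retain the jitter cutoff if the reference cells pass it, as I expect they will. Evidence for equal jitter is limited, so do check.
4. Count cells with matching latency and low jitter as probably direct.
5. Where onsets scatter or responses fail, vary the light power and consider polysynaptic recruitment. Sparse inputs may be less precise, so mark doubtful cells as unresolved.
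6. Calculate each subregion's fraction, list the unresolved cells alongside it, and keep AAV latencies separate.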